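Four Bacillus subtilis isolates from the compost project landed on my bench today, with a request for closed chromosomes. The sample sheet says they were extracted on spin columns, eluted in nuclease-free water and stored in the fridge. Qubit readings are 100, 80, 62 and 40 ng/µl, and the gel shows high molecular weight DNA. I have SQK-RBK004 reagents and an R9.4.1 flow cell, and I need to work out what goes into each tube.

These samples were eluted in water, so the whole 7.5 µl input volume is available for extract. I check that first because whatever the DNA is dissolved in goes into the transposase reaction with it. Qiagen EZ1 elution buffer reportedly inhibits rapid library preparation above 2 µl, perhaps because of sodium azide, although the support for that is slight. There is no such buffer in these tubes, and I can follow the ordinary calculation for 400 ng.

First, I divide 400 by each concentration, stop at 7.5 µl, and fill any remaining space with nuclease-free water.

- The 100 ng/µl sample gets 4.0 µl of DNA and 3.5 µl of water.
- The 80 ng/µl sample gets 5.0 µl of DNA and 2.5 µl of water.
- The 62 ng/µl sample gets 6.5 µl of DNA and 1.0 µl of water.
- The 40 ng/µl sample gets 7.5 µl of undiluted DNA.

Next, I check the masses. Three reach about 400 ng, and the last comes to 300 ng. That is comfortably above the 125 ng or so that can close a chromosome, so concentrating it would cost time and material for little likely gain.

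Then I add a different barcode to each tube and complete the library as the kit directs, mixing gently to keep the fragments long. I will sequence to at least 50×, which means about 210 Mb per barcode for a 4.2 Mb genome.

Finally, I will look at each barcode's reads and assemble them with Flye. If a chromosome stays open, I will check for coverage under about 30×, mean length under 2 kb or N50 under roughly 3 kb. If those are fine, I will try a second assembler and look for repeats at the contig ends. I can set up the reactions this afternoon.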